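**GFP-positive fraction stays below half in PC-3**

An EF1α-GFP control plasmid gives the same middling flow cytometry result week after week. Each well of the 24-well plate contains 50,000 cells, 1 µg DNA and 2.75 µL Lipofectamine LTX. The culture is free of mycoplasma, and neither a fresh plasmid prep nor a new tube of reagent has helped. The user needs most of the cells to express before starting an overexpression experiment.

**Likely cause:** The wells are getting too much plasmid. PC-3 absorbs DNA easily, and an overload is thought, though not proven, to set off antiviral defenses that curb expression. Raising the dose can therefore backfire.

**Fix:** Drop to 0.1 µg DNA, leave LTX at 2.75 µL, and add no empty vector. Roughly two thirds positive is a reasonable hope. Verify this with triplicates of 0.05, 0.1, 0.25, 0.5 and 1 µg at that same lipid volume. Check positives, intensity and survival after 24 and 48 hours, and use the lowest dose that performs as well as any.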